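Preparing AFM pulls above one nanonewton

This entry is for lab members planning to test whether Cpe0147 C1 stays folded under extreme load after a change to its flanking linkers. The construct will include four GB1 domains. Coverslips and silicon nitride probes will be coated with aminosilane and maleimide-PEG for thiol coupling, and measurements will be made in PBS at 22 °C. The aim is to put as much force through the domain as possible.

Pick up the polyprotein with the strong reversible Fgβ/SdrG handle.

1. **Put Fgβ on the construct and SdrG on the probe.** Expect this pair to exceed 2 nN. Covalent SpyTag/SpyCatcher looks like the safer choice, but in practice its maximum detachment force on these anchors is lower. Unhydrolyzed anchors are just one possible explanation, and the two setups use different proteins as well.
2. **Begin with a pilot at 1.6 μm/s.** Its detachment forces tell you what range your preparation can cover.
3. **Require a single tether with four steps of roughly 18 nm.** This excludes nonspecific sticking and multiple molecules sharing the load.
4. **Record the loading rate.** Multiply retraction speed by the slope of force against piezo displacement immediately before rupture. Quicker pulls detach at higher forces, so comparisons need this value.
5. **Limit your claim to the load applied.** A trace says nothing about forces above its detachment peak. When C1 remains folded, report stability up to the forces your accepted tethers reached.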